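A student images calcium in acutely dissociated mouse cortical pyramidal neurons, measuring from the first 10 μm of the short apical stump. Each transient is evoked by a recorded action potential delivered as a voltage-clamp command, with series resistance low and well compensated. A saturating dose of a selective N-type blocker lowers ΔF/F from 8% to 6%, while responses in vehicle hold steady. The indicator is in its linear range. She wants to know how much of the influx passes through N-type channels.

**1. When does comparing drug with control misrepresent a channel's share?**

It misleads when the drug reshapes the local spike, changing entry through other channels. In proximal apical dendrites of mouse layer-5 neurons, ML218 plus NNC 55-0396 can shrink the spike, while N-type block can widen it through lost BK potassium channel activation and even raise calcium. Findings vary among laboratories, so with freely firing cells you should check the local spike yourself and retest under BK block if it widens early.

**2. Could that be happening here?**

It could not, because these compact cells are adequately voltage clamped and she measures right beside the soma. The amplifier imposes the same waveform before and after the drug, whatever happens to BK current. She needs neither voltage imaging nor BK block.

**3. What should she report?**

The ordinary calculation applies: 1 − drug/control = 1 − 6/8 = 0.25. N-type channels carry about a quarter of the calcium entering this region during this command waveform.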